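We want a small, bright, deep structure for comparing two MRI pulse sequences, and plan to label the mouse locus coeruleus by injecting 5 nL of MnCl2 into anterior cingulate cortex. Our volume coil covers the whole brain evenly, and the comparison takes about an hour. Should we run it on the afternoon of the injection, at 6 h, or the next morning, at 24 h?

Poor sensitivity at depth would be the usual concern, but your coil's even coverage removes it.

Think instead about leaving a single dose overnight. Once delivery tails off, clearance eats into whatever has built up. In mice given a heart-damaging agent, blood markers can rise and return to normal before the animals look ill, probably for this reason. Your contrast is similarly temporary, so tomorrow you would have a dimmer test object, and might reject a perfectly useful sequence.

Take the afternoon. A distant target needn't be a late one: the locus coeruleus enhances by 6 h and has dropped by 24 h, probably because the injection site runs dry. Waiting favours the nearer globus pallidus and substantia nigra, possibly supplied through relays. Get a 30 min reference with each sequence, expect a modest gain of roughly 5% or more, and check the neighbouring ventricle for spillover. The true peak is unknown, so centre your hour on 6 h and alternate which sequence runs first.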